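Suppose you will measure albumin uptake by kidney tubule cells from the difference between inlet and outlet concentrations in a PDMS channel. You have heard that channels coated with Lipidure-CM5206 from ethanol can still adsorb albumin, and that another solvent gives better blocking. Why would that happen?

**1. Why does the solvent matter?**

The cause is unsettled. Chloroform swells PDMS and might trap polymer chains, give a more continuous film or change the PDMS itself.

**2. How could coating from ethanol mislead you?**

Albumin left on the walls would count as cellular uptake. Coating from ethanol/chloroform reduces this adsorption, even after several rounds of fixation, ethanol washing and heat sterilisation.

**3. How should you prepare this channel?**

Apply 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform in a fume hood, then dry thoroughly and sterilise before seeding.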